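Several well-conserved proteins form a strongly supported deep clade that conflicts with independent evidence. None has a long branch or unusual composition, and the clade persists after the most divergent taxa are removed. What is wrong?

Suspect short-branch exclusion, especially if the clade's stem is short. When faster lineages attract each other, the slowest are left grouped by ancestral residues, even after the extremes are removed.

Rank divergence independently of your tree: count unique substitutions at nearly invariant columns, and see where 100 random sequences of average composition attach when added singly under parsimony. Repeat as you drop the most divergent taxa, then with each lineage's slowest member. If yours consistently rank slowest, the clade could be real but is indistinguishable from artefact, so seek shared indels or intron positions.

Also consider these causes:

1. Ancient duplication and differential loss have left you comparing paralogues. Look for genomes retaining both copies, then analyse each orthologue separately.
2. The genes were transferred horizontally, especially in prokaryotes. Look for nesting within a donor lineage and shared neighbouring genes, then exclude transferred copies. Old transfers often have normal composition.
3. The root or model is wrong. See whether rerooting removes the conflict, and try LG+C60+F+G.

The quickest check for these is a family tree containing every homologue from broadly sampled genomes, with each gene analysed separately. If unlinked, verified orthologues still support the clade and divergence doesn't predict it, consider incomplete lineage sorting or introgression, and reexamine the independent evidence.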